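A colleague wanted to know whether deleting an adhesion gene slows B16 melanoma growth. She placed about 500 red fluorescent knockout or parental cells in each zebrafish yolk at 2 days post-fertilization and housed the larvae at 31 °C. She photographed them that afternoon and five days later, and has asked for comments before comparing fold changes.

Those two photographs cannot separate growth from clearance. B16 burden can climb by roughly two thirds over three days, then plunge when larvae are 5 to 6 days old. Dexamethasone prevents the plunge, so immunity is suspected. Experience differs across labs, however, and cells that grow elsewhere may idle or fade in yolk. She should repeat with daily imaging, adding perivitelline injections at the same temperature. Using area × mean intensity, she should compare peak/initial and final/peak between genotypes, or final/initial if her curves have no peak.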